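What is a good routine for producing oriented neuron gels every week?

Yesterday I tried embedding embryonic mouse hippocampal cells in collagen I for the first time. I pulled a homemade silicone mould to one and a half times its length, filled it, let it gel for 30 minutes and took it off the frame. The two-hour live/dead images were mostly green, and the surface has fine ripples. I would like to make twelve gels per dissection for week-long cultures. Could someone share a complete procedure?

Best answer: Before scaling up, change when the mould comes off the frame. It must relax while the collagen is still partly liquid. Your ripples suggest that an already finished network buckled. After such a release, expect few living neurons and little outgrowth by day 3, however green the first images were. Even cells that have yet to grow processes are vulnerable, probably because solid gel passes the stress on to them. I would replace yesterday's gel using this procedure.

1. Make a well about 0.35 mm deep in 1 mm PDMS. To help collagen adhere, coat it for two hours in 2 mg/ml dopamine in 10 mM Tris at pH 8.5, then rinse and dry.
2. Mount it at 30–40% stretch, since alignment levels off at around 30%. Do not count on the smaller stretch to make late release safe.
3. Rehearse with labelled collagen to find the earliest release that aligns well after short fibrils emerge. Temperature, pH, concentration and batch all shift it. Three minutes usually leaves too few fibrils to orient.
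4. Fill the well with ice-cold, neutralized 2.5 mg/ml collagen carrying 2–4 million cells/ml.
5. Keep it at room temperature and free the mould at your rehearsed time, normally about five minutes. The short fibrils apparently swing perpendicular to the stretch and guide later assembly.
6. Give the relaxed gel 30 minutes at 37 °C before covering it with medium.
7. On day 3 or later, compare live/dead staining and metabolic activity with an unstretched gel from the same dissection.
8. Image several depths and average cos(2θ), with θ being the fibril or neurite angle from the intended direction. Random orientations give zero and perfect alignment gives one.

Stagger your twelve gels so that none waits too long. Holds of up to 15 minutes can align fibrils, but nobody has established how late is safe for neurons. The delayed loss has only been described qualitatively, for one neuron type at 50% stretch, so keep step 7 in every batch.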